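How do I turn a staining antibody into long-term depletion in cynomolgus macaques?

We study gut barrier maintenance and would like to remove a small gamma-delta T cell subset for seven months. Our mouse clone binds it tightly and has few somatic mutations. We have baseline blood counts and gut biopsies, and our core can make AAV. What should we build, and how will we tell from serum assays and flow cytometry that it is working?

Your serum readings will reflect a balance between antibody secreted by transduced muscle and antibody cleared, with anti-drug antibodies (ADA) sometimes accelerating clearance. Target counts stay down while enough functional antibody remains.

ADA often eliminates vectored HIV antibodies within weeks, so people expect mouse domains to fare even worse. But those HIV antibodies are exceptionally mutated, a feature correlated with ADA. Mouse variable domains can support around nine months of depletion in macaques without framework grafting, which risks affinity, or immunosuppression, which would disturb your T cells. Try the plain chimera first.

1. Join your unmodified variable domains to macaque constant regions. The starting design uses rhesus IgG1 with the half-life-extending LS substitutions and a tag at the heavy chain's C terminus.
2. Express both chains from a CMV enhancer/chicken beta-actin promoter, separated by furin-P2A. Put three miR-142 target sites in the 3′ UTR to reduce expression in antigen-presenting cells.
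3. Test each chain in native and codon-optimized form, keep the most productive pair, and verify binding.
4. Screen for AAV9-seronegative animals in which every target allotype is recognized.
5. Divide 3 × 10^12 genome copies/kg of AAV9 among six muscle sites, giving no immunosuppressants.
6. Track serum antibody, ADA and all receptor-bearing lineages. Include an anti-tag stain, because coated cells can otherwise look absent.

As a rough guide, expect blood targets to vanish within a few weeks and serum antibody to settle in the tens of µg/mL, with wide variation. Gut depletion may be less complete. A modest ADA bump in the second month is no reason to quit. Redesign if ADA climbs while antibody crashes and cells rebound.

The evidence is slim and may not transfer to your species or clone. It also comes from a setting where SIV infection could have softened ADA, so check durability in a few healthy animals.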